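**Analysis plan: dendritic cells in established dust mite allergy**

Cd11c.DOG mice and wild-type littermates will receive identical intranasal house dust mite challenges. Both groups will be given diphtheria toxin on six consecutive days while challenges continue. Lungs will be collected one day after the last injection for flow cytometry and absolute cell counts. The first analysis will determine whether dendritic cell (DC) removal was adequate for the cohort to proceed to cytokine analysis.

Acceptance will rest on losses of XCR1+ cDC1s and CD26-high Mgl2+ cDC2s, each calculated as 1 − (mean Cd11c.DOG count / mean littermate count). CD26-low CD64+ inflammatory DCs will be retained during macrophage exclusion and counted separately.

Unchanged MHCII+CD11c+ or CD11b+ DC totals will not disqualify the cohort. Under sustained dosing in inflamed lung, inflammatory DCs can overshoot control levels and fully conceal an effective depletion. Because support for this comes from a single fungal allergy model, we will plot all subsets beside the totals to see whether it occurs here.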